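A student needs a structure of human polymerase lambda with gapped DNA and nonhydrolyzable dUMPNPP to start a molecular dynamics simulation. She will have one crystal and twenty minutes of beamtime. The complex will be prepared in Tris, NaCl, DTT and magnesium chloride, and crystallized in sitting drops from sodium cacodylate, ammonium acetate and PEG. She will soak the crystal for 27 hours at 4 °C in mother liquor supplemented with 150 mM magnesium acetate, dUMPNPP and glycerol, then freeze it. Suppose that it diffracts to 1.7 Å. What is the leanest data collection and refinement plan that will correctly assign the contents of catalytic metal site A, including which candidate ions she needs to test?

The possible occupants come from what the crystal has touched. Magnesium is plentiful, but so is sodium, supplied by NaCl and the cacodylate buffer. Acetate binds magnesium only weakly, and the nucleotide can bind only about its own concentration, so tens of millimolar or more should remain free. Diffusion takes far less than 27 hours. Magnesium is therefore favoured, although site A can hold sodium and the recipe alone cannot settle it.

Other candidates fall away. Ammonium and Tris cannot form a compact metal coordination shell, while chloride and cacodylate are poor partners for a pocket lined with carboxylates. No manganese was added. Impurities at parts per million in the magnesium salt would be outnumbered about a hundred thousand to one, too much for tighter binding plausibly to overcome. Edge scans and anomalous datasets would thus spend time on unlikely ions.

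The remaining difficulty is that Na⁺ and Mg²⁺ both have ten electrons, so either will fit the density with similar B factors. Geometry separates them. Magnesium prefers six oxygens in a regular octahedron at about 2.1 Å, whereas sodium sits near 2.4 Å, often with fewer or less regular ligands. At 1.7 Å resolution, well-ordered distances are good to roughly 0.1 Å, enough to see that difference, provided refinement restraints do not impose the answer. Site B gives a convenient magnesium comparison.

Collect one complete native dataset at the standard wavelength. Test only Mg²⁺ and Na⁺ in site A, refining with metal–ligand distance restraints off. Assign magnesium for octahedral coordination near 2.1 Å and sodium for looser coordination near 2.4 Å, reporting intermediate distances as possible mixed occupancy. I expect magnesium, and am fairly confident that geometry will settle the assignment.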